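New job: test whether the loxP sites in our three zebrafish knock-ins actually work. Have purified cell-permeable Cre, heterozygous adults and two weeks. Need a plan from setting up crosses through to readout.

Inject the Cre into one-cell embryos and test for recombination by PCR and sequencing, which leaves time for a repeat. I'd inject into the cell even though the protein is cell-permeable, because simply surrounding the embryo with it is unlikely to work, even inside the chorion.

On day one, order primers outside each pair of loxP sites, plus a pair that identifies the knock-in. Check that you can distinguish the recombined product from wild type, as they can be similar in size. If the sites are inverted, design primers across the new junction. For a lone loxP site, sequence it instead, as there is nothing to excise. Set up four to six outcrosses per line with dividers, which will give half carriers, and add a proven Cre reporter if you have one.

Next morning, pull the dividers in turn and inject 1 nl into the cell. Aim for about 1 ng, which means loading 1 µg/µl. An mRNA-sized dose of 0.1 ng or less can make good sites look dead, probably because injected protein isn't replenished. Preps and loci vary, so try 0.5, 1, 2 and 5 ng, with about 50 embryos per dose, watching for toxicity at the top. Dilute just before use in buffer containing 150 to 300 mM salt and phenol red, spin hard, and keep on ice, since the protein can aggregate in low salt. Keep uninjected and buffer-injected siblings, and if possible give another group 25 to 50 pg of Cre mRNA.

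At one to two days, record survival and lyse 16 normal-looking embryos per group individually. Heat them in 50 µl of 50 mM NaOH at 95 °C for 15 minutes, then add 5 µl of 1 M Tris, pH 8. A working allele gives a recombined band only in injected carriers, and sequencing should show the expected junction. Leftover unrecombined product is normal mosaicism. Short products amplify preferentially, so don't read band strength as efficiency.

Use week two for sequencing and repeats. If all three lines fail, suspect the protein or delivery and switch to mRNA. If just one fails, sequence both its loxP sites from the parent, looking for mutations, a missing site or the wrong orientation.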